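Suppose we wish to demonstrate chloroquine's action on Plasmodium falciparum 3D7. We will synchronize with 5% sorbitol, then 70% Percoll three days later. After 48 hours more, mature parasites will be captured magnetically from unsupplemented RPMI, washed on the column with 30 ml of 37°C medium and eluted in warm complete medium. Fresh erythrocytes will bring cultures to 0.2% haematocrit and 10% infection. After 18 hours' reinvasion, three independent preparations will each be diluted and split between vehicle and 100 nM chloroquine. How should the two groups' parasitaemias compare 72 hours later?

Let's follow a parasite through the schedule. It survives sorbitol as a ring, and three days later, about one and a half cycles on, it is mature enough to collect on Percoll. Another 48 hours brings its descendants to the same stage, rich in the haemozoin that holds them on the magnet. The timings fit.

On the column, our parasite spends perhaps tens of minutes without serum or Albumax. Could that, or the capture itself, damage it enough to distort the drug response? It still has glucose, amino acids and salts from RPMI, the wash is warm, and it returns straight to complete medium. Magnetic retention is gentle, and lipid deprivation matters over much longer periods. Moreover, the parasites we treat are the offspring of those that successfully ruptured and reinvaded. Damage would have to persist into that generation and nearly abolish control growth to hide the effect, which is unlikely.

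Next, might the offspring exhaust their medium? Ten percent infection could produce a heavy parasitaemia, but at 0.2% haematocrit there are few cells per millilitre, and we dilute after 18 hours. Starting the assay at roughly 0.5 to 1% parasitaemia with fresh erythrocytes and medium leaves room to grow.

Our young rings now meet chloroquine. As they mature and digest haemoglobin, the drug accumulates in the digestive vacuole and blocks haem detoxification. The 3D7 strain is sensitive, with an IC50 of roughly 10 to 30 nM, so continuous exposure to 100 nM should stop nearly all of them before they produce progeny.

At 72 hours we should see much lower parasitaemia with chloroquine in all three preparations. Vehicle cultures will have completed one reinvasion and may be approaching a second, rising roughly four- to tenfold. Treated cultures should remain at or below their starting level, with mostly shrunken, dead forms.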